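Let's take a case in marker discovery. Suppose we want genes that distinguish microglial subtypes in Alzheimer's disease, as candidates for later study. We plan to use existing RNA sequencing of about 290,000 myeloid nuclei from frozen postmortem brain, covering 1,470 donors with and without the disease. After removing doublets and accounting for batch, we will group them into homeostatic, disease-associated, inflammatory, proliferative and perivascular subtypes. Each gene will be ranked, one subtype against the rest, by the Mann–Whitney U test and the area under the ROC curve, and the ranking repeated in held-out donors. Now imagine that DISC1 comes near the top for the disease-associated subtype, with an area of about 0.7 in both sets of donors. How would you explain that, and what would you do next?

Let's start with what 0.7 means. If we draw one disease-associated nucleus and one from the rest, the first has more DISC1 about 70% of the time, counting ties as half. That is useful enrichment with plenty of overlap. DISC1 is best known from psychiatric genetics and neuronal work, but it is also expressed in human microglia, so we needn't invoke neuronal contamination.

Could frozen nuclei create the signal? They lose cytoplasmic RNA and favour long, intron-rich transcripts, and DISC1 is a long gene. That helps us detect it, but all our subtypes went through the same preparation, often in the same tube. To manufacture this ranking, recovery would have to differ substantially by subtype. For a sparsely detected gene, an area of 0.7 implies a detection gap of roughly forty percentage points. A technical difference that large should show up in depth or intronic fraction and lift long genes generally. Shared freezing alone gives us little reason to expect it.

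We should also ask who makes up the rest. It is probably mostly homeostatic microglia, so DISC1 could rank highly while separating disease-associated from inflammatory cells less well. That would narrow its usefulness as a marker without undoing the enrichment.

Our likeliest explanation is therefore that DISC1 nuclear RNA is reproducibly, moderately enriched in the disease-associated state, and we should keep it as a candidate. Next we would compare subtypes pairwise within donors, glancing at depth and similarly long genes as we go, and ask whether expression within the subtype tracks pathology. Then we would use in situ hybridisation with a microglial marker and a state marker such as GPNMB to locate those cells relative to plaques. If that holds, knockdown in human stem-cell-derived microglia would test whether DISC1 contributes to the state or simply accompanies it.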